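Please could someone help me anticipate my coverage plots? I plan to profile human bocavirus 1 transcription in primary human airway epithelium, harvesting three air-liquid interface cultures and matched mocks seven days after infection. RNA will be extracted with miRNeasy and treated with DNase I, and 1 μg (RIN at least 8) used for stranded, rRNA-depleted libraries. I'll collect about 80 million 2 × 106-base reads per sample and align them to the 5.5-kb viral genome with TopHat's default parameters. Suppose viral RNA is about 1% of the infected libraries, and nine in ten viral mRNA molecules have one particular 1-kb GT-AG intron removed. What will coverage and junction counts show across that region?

You should see a sharp-edged, 1-kb trough at roughly a tenth of the flanking exon coverage, bridged by abundant junction reads. Spliced reads should outnumber unspliced reads crossing either single boundary by about nine to one.

One percent of 80 million read pairs is 800,000 viral pairs, giving roughly 30,000-fold average coverage over 5.5 kb. Where the flanks sit at that depth, expect about 3,000-fold inside the intron and around 10,000 junction reads or more. A 1-kb GT-AG intron is well within TopHat's defaults. Overlapping transcripts and library bias will add bumps, and any unspliced precursor captured by rRNA depletion will lift the floor somewhat.

Could human reads or stray viral sequences distort this? They would need to contribute thousands-fold coverage to fill the trough. Human RNA has no meaningful similarity to bocavirus over 106 bases at the default two mismatches, and ordinary carryover is orders of magnitude below your signal. The mocks should be nearly empty, with the same clear splice in all three infected cultures.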